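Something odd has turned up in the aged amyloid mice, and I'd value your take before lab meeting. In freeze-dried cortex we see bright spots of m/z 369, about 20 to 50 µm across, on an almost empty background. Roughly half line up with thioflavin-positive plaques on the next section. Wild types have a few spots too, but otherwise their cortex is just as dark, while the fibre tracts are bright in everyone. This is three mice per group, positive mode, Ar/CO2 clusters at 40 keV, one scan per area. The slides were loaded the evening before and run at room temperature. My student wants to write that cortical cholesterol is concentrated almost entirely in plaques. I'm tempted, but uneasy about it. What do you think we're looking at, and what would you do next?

I suspect your beam is missing most of the cortical cholesterol, so I'd hold that sentence. Normal cortex has plenty, yet your wild types are dark too. Ar/CO2 clusters are gentle but yield few cholesterol ions from dried grey matter, and matrix suppression may add to that. The night in vacuum could also contribute. At room temperature, cholesterol migrates to the surface and can sublime, leaving mainly rich stores such as myelin and crystals. Your spots could be real plaque deposits, crystals formed during drying, or both.

1. Image spare sections with water clusters, which ionise cholesterol better, alongside Ar/CO2 at matched dose. If the cortex fills in, it was the beam. Failing that, try 40 keV C60, though it misses grey matter on some setups too.
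2. Run new sections from both genotypes frozen hydrated, below about -100 °C. Failing that, image immediately after minimal drying.
3. Leave them in vacuum overnight at room temperature, then image neighbouring cortex. Fading would suggest loss, and new spots would indicate redistribution.
4. On your existing slides, sum 10 to 20 successive scans. Cholesterol rising in later scans suggests surface depletion, while spots that vanish quickly are probably superficial.
5. Stain the analysed section with thioflavin, since small plaques may not span sections. Compare the overlap with a randomly shifted plaque mask, mouse by mouse.

If it's still ambiguous, use filipin with an amyloid antibody on fixed sections. It shows free cholesterol, whereas 369 includes esters.

For lab meeting, I'd say, "Some cholesterol-rich spots coincide with plaques, and we're testing for beam and preparation effects." Even if enrichment holds up, surface intensities can't establish where most cortical cholesterol resides.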